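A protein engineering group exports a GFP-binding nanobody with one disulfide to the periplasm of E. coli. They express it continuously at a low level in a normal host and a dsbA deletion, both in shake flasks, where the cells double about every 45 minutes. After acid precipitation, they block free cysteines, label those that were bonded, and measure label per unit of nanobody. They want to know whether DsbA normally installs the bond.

Most people would compare the two flasks and take similar labeling to mean that DsbA is uninvolved. Consider, though, how the reduced pool arises.

Let P be total nanobody and R its reduced form. With growth rate μ and no degradation, new reduced molecules appear at μP and oxidize at kR. The fraction f = R/P obeys

df/dt = μ(1 − f) − kf.

At steady state, f = μ/(μ + k) = h/(h + T), where h is the oxidation half-time and T the doubling time.

Suppose air alone gives h = 5 minutes. With T = 45, the mutant is 90% oxidized, even if DsbA normally makes every bond. To separate the strains, background k must fall.

Therefore, inoculate both hosts thinly into completely filled, sealed screw-cap tubes, keeping a shaken pair too. Quench in cold TCA immediately on opening, and divide wild-type label per nanobody by the mutant value within each condition. A ratio that rises under oxygen limitation supports a role for DsbA, without proving a requirement in air. This nanobody's background rate is unknown, so confirm that native OmpA loses label in the sealed mutant.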